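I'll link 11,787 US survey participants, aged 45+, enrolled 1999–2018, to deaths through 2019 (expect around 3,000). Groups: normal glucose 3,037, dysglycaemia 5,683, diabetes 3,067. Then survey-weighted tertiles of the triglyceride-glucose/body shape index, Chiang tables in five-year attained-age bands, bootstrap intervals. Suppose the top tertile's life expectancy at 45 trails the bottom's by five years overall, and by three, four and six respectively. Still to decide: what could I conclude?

Conclusion: among US adults aged 45 and over, a high index is associated with about five fewer years of life expectancy at 45, and the estimates point the same way in all three glucose groups. The gap is numerically largest in diabetes, but calling it larger requires a bootstrap interval for the difference between gaps.

Are there enough deaths for all this splitting? Overall, 3,000 deaths give about 1,000 per tertile. Nine glucose-by-tertile tables average about 330 each, or roughly 35 per age band if there are nine or ten bands. The spread will be uneven, with perhaps 100 to 200 deaths in the thinnest table and very few in its youngest bands. However, life expectancy accumulates survival over all bands, so their random errors partly cancel. Mortality at 45 to 54 is low, and most deaths will fall in the older bands, including the open-ended last one. The tables total well over 100,000 person-years at a rough ten years of follow-up each. Sparse cells should therefore add some noise, which the bootstrap will reflect, without manufacturing gaps of several years in the same direction three times. The five-year bands can stay.

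As a rough guide to precision, allowing for survey weights, I expect 95% intervals of plus or minus one to two years for the overall gap, and two to three years within groups. Five years overall would be convincing. Three versus four would be indistinguishable, and three versus six suggestive.

For the write-up, I will give each gap with its interval, resampling primary sampling units within strata. These are period life expectancies for groups defined by one baseline measurement. They describe the mortality difference that the index marks, including whatever accompanies it, such as sex and smoking, and do not estimate the years someone would gain by lowering it.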